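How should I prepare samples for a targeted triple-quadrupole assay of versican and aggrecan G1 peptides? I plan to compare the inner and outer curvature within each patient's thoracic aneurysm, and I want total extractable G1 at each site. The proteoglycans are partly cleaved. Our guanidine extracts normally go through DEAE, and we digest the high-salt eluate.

Take your assay sample from each dialysed extract before the DEAE step. Deglycosylate it, then digest overnight at 37 °C with trypsin at 1:10 enzyme to protein.

In human aneurysm tissue, the high-salt eluate is enriched in proteoglycans yet gives less G1 signal than the extract. The column separates out cleaved versican G1, and probably cleaved aggrecan G1 too. A targeted instrument cannot recover what never reaches the vial.

Since whole-protein values can hide that loss, keep the domains separate, and compare your two sites using G1 from the unfractionated samples.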